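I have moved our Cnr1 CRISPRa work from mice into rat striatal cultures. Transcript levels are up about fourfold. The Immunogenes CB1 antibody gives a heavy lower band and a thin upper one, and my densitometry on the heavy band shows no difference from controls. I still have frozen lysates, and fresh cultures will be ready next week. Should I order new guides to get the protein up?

Measure each band separately before replacing any guides. Using exposures in each band's linear range, normalize to loading and divide by that band's control mean.

In activated mouse neurons, this antibody's faint ~45 kDa band can climb two- to fivefold while the dominant ~33 kDa band holds steady. The heavy band or the sum can therefore conceal success, even with knockout validation.

Findings vary between labs, and rats may differ. Use your frozen lysates to learn which band responds, if either does. Then confirm it in next week's cultures, adding a second antibody, and report both bands.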